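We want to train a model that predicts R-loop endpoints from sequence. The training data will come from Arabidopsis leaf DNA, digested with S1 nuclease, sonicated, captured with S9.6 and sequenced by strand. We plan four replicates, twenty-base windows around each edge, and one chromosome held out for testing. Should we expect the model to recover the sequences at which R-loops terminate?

Your labels are cleavage positions standing in for natural endpoints. Where a preparation step creates the very mark that is measured, its errors can recur in every sample. Replicates can then agree, and held-out data can be predicted well, because they all share the error.

In your design S1 writes the labels, and it would have to cut at the junction while preserving the hybrid for the antibody. In practice it shifts boundaries, enriches known peaks less well and gives less faithful strand-specific maps. Attack on the hybrid is a plausible reason, still unconfirmed. Expect some windows to be centred in the wrong place, so that the model may learn little, or learn digestion preferences that you mistake for termination signals. There is no established offset to subtract.

Generate the labels with mung bean nuclease instead. It strips away the displaced strand and cuts the hybrid–duplex junction, leaving the hybrid mostly intact. Use 5 U of TaKaRa enzyme per 100 µl overnight at 37 °C, purify, and continue with your sonication and capture. Centre the windows on read-start pileups. Evidence for near-single-base accuracy is thin, so also digest 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C. After capture and sequencing, its reads should begin at the junction you designed.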